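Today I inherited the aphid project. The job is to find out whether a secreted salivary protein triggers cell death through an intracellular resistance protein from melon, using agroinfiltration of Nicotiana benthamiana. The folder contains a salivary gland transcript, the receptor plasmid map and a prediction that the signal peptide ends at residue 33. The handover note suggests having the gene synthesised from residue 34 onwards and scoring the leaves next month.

Thirty-three residues is long enough to make me doubt that prediction. If it is even slightly too far in, I could remove something essential and mistake a green leaf for lack of recognition. Keeping everything might work, but some effectors need the signal peptide gone. I will therefore buy the entire coding sequence and compare proteins beginning at residues 1, 21, 26, 31 and 34, giving each truncation a start codon. All will share a vector and be tested with and without the receptor. The precedent is slim and fungal, so my own panel must show whether this matters for aphids.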